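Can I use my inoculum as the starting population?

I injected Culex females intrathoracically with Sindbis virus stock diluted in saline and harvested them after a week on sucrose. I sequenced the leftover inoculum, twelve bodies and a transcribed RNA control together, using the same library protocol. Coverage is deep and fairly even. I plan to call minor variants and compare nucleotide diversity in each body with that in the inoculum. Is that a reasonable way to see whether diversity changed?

Best answer: Yes. An input sample needs special suspicion when its RNA comes out of an artificial bloodmeal. Some batches of those carry extra low-frequency G>U calls, probably because guanine oxidizes in blood, and the inflated baseline makes mosquitoes seem to have lost more diversity than they did. Your virus went from stock into saline and then into the needle. It was never mixed with blood, so you have no reason on that account to replace the baseline or remove G>U calls.

Go ahead with the ordinary analysis. Downsample the libraries to matched depth and call variants separately in each, with your normal quality filters. Use the transcribed RNA to estimate background error and decide how rare a variant you can trust. At each site, calculate diversity as approximately 1 − Σp², where p is the frequency of each allele, and average over the same well-covered sites in every sample. Then report each body's difference from the inoculum, treating individual mosquitoes as your biological replicates.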